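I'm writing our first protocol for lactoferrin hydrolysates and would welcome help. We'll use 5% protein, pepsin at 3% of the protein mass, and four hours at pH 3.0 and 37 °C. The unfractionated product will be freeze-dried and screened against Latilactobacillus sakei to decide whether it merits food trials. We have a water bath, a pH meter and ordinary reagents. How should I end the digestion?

Whatever you use to disable the enzyme will also act on a product whose active ingredients you haven't identified. Most protocols use heat, but a temperature that destroys one biological structure can destroy others, with no visible change in the material. Mosquito researchers meet this with artificial blood meals: heated plasma still makes a meal, yet it fails to provoke the rise in a resident bacterium's transcripts that unheated plasma does.

Your digest is the meal here, and growth inhibition is the response you could miss. You might abandon a worthwhile ingredient.

The customary 80 °C for 15 minutes can cost about twentyfold in potency against L. sakei. The figure is thinly supported and nobody has established the mechanism. You may read that lactoferricin survives heating, but your digest could contain little of it and depend on larger fragments or cooperating peptides.

At four hours, stir in 1 M NaOH a little at a time until the meter stays at 8.0. That inactivates pepsin. Freeze-dry everything, and assay it against both undigested lactoferrin and an enzyme blank carrying the same salt, expressing doses as starting protein.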